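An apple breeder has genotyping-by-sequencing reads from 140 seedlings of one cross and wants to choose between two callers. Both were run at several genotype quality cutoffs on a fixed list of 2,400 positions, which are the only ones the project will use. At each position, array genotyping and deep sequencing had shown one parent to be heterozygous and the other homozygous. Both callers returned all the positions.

When both parents are AA, all offspring are AA, so a falsely called heterozygote creates a spurious SNP. During variant discovery, comparing only shared segregating markers misses such sites.

Here, however, every position is independently established as AA×Aa. No monomorphic sites enter either output, so the shared markers are the whole dataset and the usual comparison is right.

Inheritance predicts half AA, half Aa and no aa. For each caller, divide aa calls by total calls, check for 1:1 segregation, and prefer the lower error rate at matched numbers of calls.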